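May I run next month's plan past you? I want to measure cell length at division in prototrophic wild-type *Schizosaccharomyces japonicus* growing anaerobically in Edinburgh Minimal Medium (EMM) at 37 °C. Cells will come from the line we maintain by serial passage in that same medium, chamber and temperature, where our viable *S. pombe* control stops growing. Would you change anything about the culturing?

I would leave it alone. EMM is a concern when it is untried in a particular anaerobic setup, because this yeast thrives in it in some labs and fails in others, for no known reason. Newcomers should check that growth survives an anaerobic passage while a negative control stops.

Your maintenance routine already shows exactly that, under the conditions you will use. Another pilot or a different medium would add nothing. Inoculate purged EMM from an anaerobic culture at the end of exponential phase, and measure dividing cells in mid-exponential growth.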